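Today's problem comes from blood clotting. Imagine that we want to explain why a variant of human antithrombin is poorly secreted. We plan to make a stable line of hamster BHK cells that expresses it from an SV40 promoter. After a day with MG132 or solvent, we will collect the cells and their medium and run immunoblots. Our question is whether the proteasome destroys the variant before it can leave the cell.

Think of the protein as water in a basin. You mean to plug the drain and watch the level rise, but that works only if the tap keeps running. In chicken LMH cells making serum amyloid A from a CMV promoter, 24 hours of 50 µM MG132 turns the tap down. The transgene's mRNA decreases, and protein becomes scarce in cells and medium alike. The drug might be acting on transcription or RNA stability, or simply harming the cells. We have no proof that our hamster line will do likewise, so our starting design watches the tap too.

First, and most important, pair every blot sample with an RNA sample, including the solvent control. Remove DNA with DNase and quantify the antithrombin transgene by RT-qPCR. Some other gene holding steady tells you nothing secure about this one.

Second, keep RNA input equal and read the reference Ct values before you normalise. A delay of one cycle means roughly half as much template, and if both genes suffer that delay, normalising erases it.

Third, blot both lysate and medium, so that you can recognise protein that has merely changed compartments. Add a polyubiquitin blot to verify inhibition, and take a viable cell count.

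Fourth, if the transcript or the count is down, begin by reducing exposure to 1–10 µM for 2–8 hours. Expect to lean on the lysate, as little may be secreted that quickly. Epoxomicin offers another, more selective option. Either change could fail, so each gets its own RNA measurement.

Finally, make the call. Healthy cells, a blocked proteasome and constant message entitle you to the textbook interpretation. When message and protein go down together, the water level can't tell you about the drain. Label a pool of antithrombin, add the inhibitor afterwards, and follow that pool in cells and medium through a short chase.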